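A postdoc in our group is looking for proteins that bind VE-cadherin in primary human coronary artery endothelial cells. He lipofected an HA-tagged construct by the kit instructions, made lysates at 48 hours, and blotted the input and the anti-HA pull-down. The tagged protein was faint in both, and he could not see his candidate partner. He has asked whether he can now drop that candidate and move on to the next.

Band strength in primary endothelial cells depends on how they react to plasmid as well as how much enters. DNA sensing through cGAS–STING and TBK1/IKKε appears to suppress expression, so extra plasmid is unreliable. With so little bait, his missing partner says nothing about binding.

He should repeat the transfection in complete medium with 2.5 µg DNA per million cells, or 5 µg for two million. Immediately before adding complexes, he should add the TBK1/IKKε inhibitor MRT67307 to 5 µM. At 4 hours he should rinse away the complexes, which become toxic, and **feed with medium containing fresh 5 µM inhibitor**, because a short pulse is ineffective. He should wash the drug out at 24 hours and lyse at 48.

He can hope for about four times more bait, but the evidence is limited, so he should compare inputs with an inhibitor-free transfection. Empty-vector cells need the same DNA dose and drug schedule. Once the bait reaches junctions and pulls down a known partner such as β-catenin, he can judge the candidate.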